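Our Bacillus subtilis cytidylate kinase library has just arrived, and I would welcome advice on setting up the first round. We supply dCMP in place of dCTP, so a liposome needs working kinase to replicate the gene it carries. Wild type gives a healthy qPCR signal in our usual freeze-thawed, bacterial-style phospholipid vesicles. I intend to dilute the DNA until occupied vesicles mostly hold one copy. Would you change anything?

Put 30 mol% cholesterol in the membrane, reducing the phospholipids proportionally, and measure cross-feeding first. Dilution separates genes, but their nucleotide products can still reach inactive neighbors, charge notwithstanding.

Load wild-type and dead-kinase templates into separate batches. Once thawing is finished, incubate each alone and mixed equally, with DNase outside. Measure each template's fold amplification by specific qPCR. Extra dead-template amplification in the mixture reveals feeding.

Replicate this with and without cholesterol, choosing the best active-to-dead amplification ratio that leaves enough DNA. Expect partial protection, since 30% is only a lightly tested starting point.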